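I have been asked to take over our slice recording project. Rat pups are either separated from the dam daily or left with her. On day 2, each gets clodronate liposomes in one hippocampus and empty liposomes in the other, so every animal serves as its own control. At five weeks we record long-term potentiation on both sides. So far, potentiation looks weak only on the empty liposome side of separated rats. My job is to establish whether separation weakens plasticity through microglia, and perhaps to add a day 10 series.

Each control trace comes from tissue that was pierced under anesthesia and filled with particles that microglia eat. Pairing the hemispheres removes variation between animals, but it never shows me separation by itself. If weak potentiation takes separation plus that second insult, clodronate would prevent it by killing the cells that answer both. The whole deficit could depend on our injections.

Here is what I need to do.

1. Above all, I will put uninjected, saline, empty liposome and clodronate animals in both rearing conditions. Each rat will get one treatment, since the opposite hemisphere cannot escape the anesthetic.

2. I will collect extra brains about 24 hours after saline or empty liposomes at each injection age. I want the percentage of unbranched microglia, because mean branching can hide a change. A fall counts as much as a rise.

3. I will subtract mean potentiation in normally reared rats from that in separated rats, by treatment and sex, and compare those effects through interaction contrasts with confidence intervals. If all three controls show a similar loss and clodronate reduces it, our interpretation holds up. A loss with empty liposomes only points to the vehicle. A loss with saline too, sparing uninjected rats, points to the surgery.

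4. For day 10, I will use the same anesthetic if possible and check that the separation effect repeats across vehicle cohorts. Otherwise I could mistake a batch or anesthetic difference for age.

5. I will count microglia at intervals, as they may return in roughly a week, and see whether depletion changes potentiation in unseparated rats.

The second-insult idea is unproven and rests on sparse morphology evidence, so our result may well survive. For now I can write only that separation weakened potentiation in hippocampi given empty liposomes, that clodronate prevented this, and that the weakness may require the liposomes or surgery.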